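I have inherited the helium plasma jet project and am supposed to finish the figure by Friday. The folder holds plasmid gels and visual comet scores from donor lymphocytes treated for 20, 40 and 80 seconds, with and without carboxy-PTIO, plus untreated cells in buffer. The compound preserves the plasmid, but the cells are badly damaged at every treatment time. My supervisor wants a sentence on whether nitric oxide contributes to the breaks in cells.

The carboxy-PTIO series has no zero-second slide. That matters because this compound alone can push lymphocyte comet scores to around 60%, where they stay despite plasma. Plasmid, lacking cellular machinery, would never reveal that. The evidence is thin, and some other cells and assays show no harm or even benefit, so I need to check ours.

First I will incubate unexposed lymphocytes with scavenger, solvent, buffer or a positive control, copying our concentration, embedding, timing and temperature. If the scavenger exceeds buffer beyond replicate variation, I will reduce dose or contact time and retest plasmid protection, or change reagents.

Then I need three independent time courses against vehicle, starting at zero and staying below saturation. I will read the raw curves before subtracting anything, since subtraction makes a high plateau look like perfect protection. A normal start with a slower climb would be convincing, once an unrelated scavenger agrees.

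For Friday, I can write that nitric oxide's cellular role is undetermined, reagent damage is possible, and protection is established only for naked DNA.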